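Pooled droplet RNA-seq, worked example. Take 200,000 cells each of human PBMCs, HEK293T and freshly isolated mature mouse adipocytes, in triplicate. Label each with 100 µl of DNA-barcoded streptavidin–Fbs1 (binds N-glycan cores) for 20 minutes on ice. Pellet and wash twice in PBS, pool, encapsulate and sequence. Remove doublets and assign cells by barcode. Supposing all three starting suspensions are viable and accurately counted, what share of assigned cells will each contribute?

Equal inputs suggest a third each, but I need to follow each cell through the tube. A PBMC or HEK293T cell sits on ice, picks up the label on its surface glycans, sinks in the centrifuge and is resuspended. It should tolerate all of that well.

A mature adipocyte has N-glycans too, so I see no reason for it to escape labelling. But it is mostly one lipid droplet, and it is less dense than PBS. During the 20-minute incubation it rises towards the surface. In the centrifuge it moves upwards again, and it is then discarded with the supernatant. To preserve anything like a third of the pool, adipocytes would have to pellet about as efficiently as the other cells, whereas I expect almost none to do so. The second wash removes most stragglers.

Would collecting the floating layer rescue them? The cell would then face pipetting, a wait in the loading well during which it floats away from the inlet, and narrow channels. At roughly 50 to 100 µm or more across, it is fragile and comparable to or larger than those channels. I would expect most to be left behind, rupture or cause clogs. Good starting viability and counts protect against none of this.

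I also wonder whether RNA-poor PBMCs will fail cell calling more often than HEK293T cells. That, and their somewhat poorer pelleting, could shift the balance modestly, but should not remove either population.

I therefore expect roughly half PBMCs and half HEK293T, perhaps favouring HEK293T, with essentially no mature adipocytes. Each surviving replicate would contribute about a sixth. Any mouse-assigned droplets would probably contain contaminating stromal cells or debris. To include adipocytes, I would isolate nuclei from all three sample types, confirm that the label works on them, and count again just before pooling.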